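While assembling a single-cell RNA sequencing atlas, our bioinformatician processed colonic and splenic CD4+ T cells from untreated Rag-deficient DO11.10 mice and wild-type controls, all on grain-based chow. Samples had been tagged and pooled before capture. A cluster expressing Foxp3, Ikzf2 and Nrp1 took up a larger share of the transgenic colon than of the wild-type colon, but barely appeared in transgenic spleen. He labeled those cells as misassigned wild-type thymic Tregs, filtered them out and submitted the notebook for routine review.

Restore the cells until their identity has been tested. The filter assumes that one receptor and no ovalbumin mean no Tregs. Yet this genotype can have proportionally more intestinal Tregs than wild type alongside an essentially negative thymus and a nearly negative spleen. Local conversion by cross-reactive dietary or microbial antigen is the likely explanation.

The annotation is also unsafe. Ikzf2 encodes Helios and Nrp1 encodes Neuropilin-1, and these gut cells can match wild-type Tregs for both. A Treg-specific demethylation assay would be equally unable to establish thymic origin. Frequent CD101 expression would offer only a hint.

Rework the analysis in this order.

1. Establish identity. After ordinary doublet and tag checks, look for the transgenic receptor in TCR reads, or stain fresh, unpooled colon cells with KJ1-26 and anti-Foxp3.

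2. Give every atlas tissue its own untreated reference, and add the thymus. Receptor-positive Tregs in the colon with none in the thymus point to peripheral development.

3. Add mice placed on purified casein diet before weaning. A smaller but persistent cluster supports a real, partly diet-dependent population. Keep the references separate by diet, and match any future ovalbumin group to its base diet.

4. Multiply the Treg fraction by a bead-based CD4+ T cell count for each organ. Numbers of sequenced cells reflect loading, and a dominant cluster may represent few cells in the animal.

5. If fed mice are added, do not equate cluster growth with conversion. That claim requires removing existing Tregs through a Foxp3-driven diphtheria toxin receptor and verifying their loss before feeding, or tracing sorted naive Foxp3-negative cells in congenic hosts.

6. Reserve the label "tolerant" for animals protected on antigen challenge. This cluster alone does not imply protection.

The pattern rests on narrow evidence, and other groups report mixed findings. Confirm it in our animals, and do not extend it to other receptors untested.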